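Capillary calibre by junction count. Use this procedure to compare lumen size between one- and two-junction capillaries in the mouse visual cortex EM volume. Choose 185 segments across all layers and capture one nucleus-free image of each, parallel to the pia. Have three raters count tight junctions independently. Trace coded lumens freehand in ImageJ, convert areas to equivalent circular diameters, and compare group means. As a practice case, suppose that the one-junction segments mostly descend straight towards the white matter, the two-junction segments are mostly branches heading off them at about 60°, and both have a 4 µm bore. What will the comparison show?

Imagine that your three raters agree, the coded tracings repeat beautifully, and the conclusion is still wrong. All of those checks begin with the captured image, so none can tell you whether its plane was appropriate. A plane parallel to the pia gives a true cross section only when the vessel runs perpendicular to the pia.

Your one-junction segments do just that. A 4 µm bore appears as a circle with an area of about 12.6 µm², which converts back to 4 µm. Your two-junction branches run about 60° from that direction, so they appear as ellipses. The short axis remains 4 µm, but the long axis becomes 4/cos 60°, or 8 µm. The area doubles to about 25.1 µm², and the equivalent diameter rises by a factor of √2.

Tilts below about 20° would add only 3% or less, and similar tilts in both groups would largely cancel in the comparison. Here the tilt is large and tracks junction count, so averaging 185 segments just makes the bias more precise. It is also easy to believe, because two endothelial cells might reasonably enclose a larger lumen than one.

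The comparison will therefore show about 4.0 µm for one-junction capillaries and 5.7 µm for two-junction capillaries, a spurious difference of roughly 40%, somewhat less if some segments depart from their group's usual direction. To avoid it, find each vessel's local axis in the volume and reslice perpendicular to it before tracing and counting junctions. For images already captured, use the minor axis of a fitted ellipse, provided that the true lumens are nearly round. An aspect ratio near 2 in the branches would flag the problem, and either correction should return both groups to about 4 µm.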